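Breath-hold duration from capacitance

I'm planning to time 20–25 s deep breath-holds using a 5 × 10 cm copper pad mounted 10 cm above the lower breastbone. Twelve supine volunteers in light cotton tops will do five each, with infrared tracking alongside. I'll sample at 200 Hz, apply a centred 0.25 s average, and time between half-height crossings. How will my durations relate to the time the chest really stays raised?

If your durations were wrong despite agreeing with the infrared trace, the likeliest shared cause would be clothing, with both systems following the shirt instead of the chest. But dry, light cotton barely alters the field across a 10 cm gap, so the pad mainly senses the conductive body beneath. The fabric would have to be damp or metallised, and move independently for seconds, to mislead you. That is unlikely here.

Capacitance also rises nonlinearly as the chest approaches, so half the signal is not exactly half the movement. For a rise of 1 to 2 cm, a simple inverse-distance estimate puts the crossing at roughly 53 to 56% of the travel. With inhalation and release each taking a second or two, that shortens the duration by only about 0.1 to 0.2 s. Your centred average adds no delay and hardly moves either crossing.

Your durations should therefore match the time the chest stays more than halfway raised to within a few tenths of a second, roughly 1% of a hold, and agree closely with infrared timing defined the same way. They include about half of each transition, so they will exceed the fully raised plateau by roughly a second or two.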